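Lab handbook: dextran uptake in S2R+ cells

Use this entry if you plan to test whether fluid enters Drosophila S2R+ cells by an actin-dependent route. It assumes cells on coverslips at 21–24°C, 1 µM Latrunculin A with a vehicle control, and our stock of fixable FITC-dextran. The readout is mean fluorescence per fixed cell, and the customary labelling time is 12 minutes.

1. **Run both 1-minute and 12-minute pulses at 1 mg/mL.** Latrunculin inhibits the rapid exit of fluid from these cells as well as its entry, so the longer pulse alone can miss a large defect.
2. **Pretreat for 29 and 18 minutes respectively, keeping drug in the pulse.** This holds total exposure at 30 minutes. Match the vehicle timing.
3. **Wash cold, fix, and image in 30 mM ammonium chloride.** Neutralizing endosomes prevents acid quenching of FITC from mimicking loss.
4. **Subtract an on-ice background and calculate treated/control for each pulse.** The early ratio is closer to entry, although some efflux may occur even then.
5. **If an early deficit fades, measure efflux.** Load for 2 hours, chase without probe in drug or vehicle for increasing times, then fix, neutralize and quantify. Test this directly because the unequal pretreatment may also contribute to the catch-up.
6. **Report entry from the 1-minute pulse.** The 12-minute signal is net accumulation, so never call entry actin-independent from that value alone.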